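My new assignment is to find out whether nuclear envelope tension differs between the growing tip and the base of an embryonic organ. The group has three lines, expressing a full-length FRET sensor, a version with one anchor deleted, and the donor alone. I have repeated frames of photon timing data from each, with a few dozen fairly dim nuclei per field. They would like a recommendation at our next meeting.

A donor's lifetime reports energy transfer, and force is only one of the things that can change that transfer. Deleting an anchor removes load and usually shortens the lifetime, but it might also change the module's shape or partners. Indeed, truncated nesprin-2G and NEMP1 can read longer than their intact sensors in mouse embryos. Support for that reversal is limited and its explanation unsettled, so I will recommend validating our baseline before subtracting it.

Each line gets its own job. The donor alone should have the longest mean and defines zero FRET through E = 1 − τ(sensor)/τ(donor-only). It cannot locate zero force. The deletion must sit where the sensor sits, after which I will compare their means, without expecting different spreads. It must also agree between tip and base, since a gradient in both lines would point to an artefact.

Evidence of force has to come from perturbing the intact sensor. Blocking Rho-kinase should lower its lifetime relative to vehicle. Stretching may raise the mean or just widen the distribution, so I will test both.

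All these comparisons depend on fitting dim nuclei properly. I will pool the field and use Poisson maximum likelihood to fit A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a fitted Gaussian instrument response, falling back to one exponential if two are unjustified. After combining each envelope's frames, at the cost of time resolution, I will free only A, B and τsignal. The fast term is probably autofluorescence, and averaging it in would make tissue with more background look relaxed. I will also scan tail cutoffs under one automatic goodness-of-fit criterion, so that late stray light cannot mimic tension.

The answer will be the sensor's tip-to-base difference in τsignal per embryo, with no piconewton scale. If the deletion passes its checks, reads shorter, and is approached even partly after inhibition, it can be our baseline. If it reads longer, a force-responsive sensor still answers our question.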